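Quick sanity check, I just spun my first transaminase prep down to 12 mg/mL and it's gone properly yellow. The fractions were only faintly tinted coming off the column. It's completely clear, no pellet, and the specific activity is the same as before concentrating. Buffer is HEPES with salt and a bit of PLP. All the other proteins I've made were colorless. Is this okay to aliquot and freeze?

Yes, go ahead and freeze it. Transaminases are normally yellow because of their bound PLP cofactor, and concentrating the protein concentrates the color. A clear solution with unchanged specific activity is just what you want.

Flash freeze single-use aliquots of about 50 to 100 µL in liquid nitrogen and store them at −80 °C, protected from light because PLP is light sensitive. Since this is your first prep, thaw and assay one test aliquot before committing the rest, and add 10% glycerol if it clouds or loses activity.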